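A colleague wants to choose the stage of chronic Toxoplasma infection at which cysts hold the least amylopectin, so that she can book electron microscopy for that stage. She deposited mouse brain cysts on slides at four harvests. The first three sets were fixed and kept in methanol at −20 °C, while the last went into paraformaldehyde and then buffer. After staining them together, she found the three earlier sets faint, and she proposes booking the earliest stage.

The booking should wait, because harvest date is confounded with slide handling. Methanol fixation and storage mute periodic acid–Schiff fluorescence, so the earlier cysts may only look depleted beside the last set. The three methanol sets can still be ranked among themselves, but they cannot be ranked against the fourth. She should prepare slides from every stage by fixing in 4% paraformaldehyde in phosphate-buffered saline (PBS) for 30 minutes and storing in PBS at 4 °C. Amylopectin is insoluble and needs no alcohol to hold it. She can then stain them together and choose.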